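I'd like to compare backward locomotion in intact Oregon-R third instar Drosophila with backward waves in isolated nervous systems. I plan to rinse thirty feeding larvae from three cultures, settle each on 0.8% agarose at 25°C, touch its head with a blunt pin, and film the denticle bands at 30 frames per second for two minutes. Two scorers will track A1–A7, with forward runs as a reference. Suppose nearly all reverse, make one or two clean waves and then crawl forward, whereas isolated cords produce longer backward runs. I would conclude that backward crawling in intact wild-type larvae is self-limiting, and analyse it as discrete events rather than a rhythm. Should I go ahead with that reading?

The recording should capture the behaviour adequately. A larval wave lasts roughly a second, so 30 frames per second gives several frames per segment, and tracking A1–A7 should distinguish a travelling backward wave from simple head retraction. Rinsing or the agarose surface might affect crawling, but settling and normal forward runs would argue against a general impairment. Using feeding larvae also avoids mixing in wandering behaviour.

The harder issue is that the preparations differ in what drives them as well as in being intact. The larva receives one brief touch, and its first backward wave carries it away from the pin. The isolated cord has lost its normal sensory input and may experience sustained excitation or disinhibition, which no movement can relieve. One or two waves followed by forward crawling is therefore expected both from a programme that stops itself and from a rhythm generator whose input has ended. Consistency across thirty larvae would not separate these explanations.

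Forward runs do not resolve this, because they reflect continuing exploratory drive. Nor does filming for two minutes, since the stimulus is absent for nearly all that time. Sensory feedback might truly terminate backward crawling, but that would need to be seen while the reason to retreat persists. One or two waves also supply too few intervals to test rhythmicity, so counting them as events is a fair description but says little about the underlying circuit.

I am fairly sure the proposed reading risks mistaking a brief stimulus for a self-limiting behaviour. Restrict the conclusion to a single head touch evoking one or two backward waves, and add one condition with sustained anterior stimulation, such as head contact maintained as the larva retreats. Long, regular backward runs would support analysis as a rhythm, whereas stopping despite continued stimulation would make the self-limiting reading more credible.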